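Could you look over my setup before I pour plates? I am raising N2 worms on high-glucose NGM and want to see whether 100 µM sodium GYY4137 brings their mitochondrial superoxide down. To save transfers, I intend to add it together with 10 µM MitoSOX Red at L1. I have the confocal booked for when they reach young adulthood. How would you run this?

Keep the extra transfers. GYY4137 can quench MitoSOX when they share agar, giving you an apparent rescue that only reflects missing probe.

This is not well characterized, so first compare seeded, worm-free glucose plates holding vehicle or donor, each with and without dye. Repeat in buffer with xanthine and xanthine oxidase, and calculate (donor with dye − donor alone) / (vehicle with dye − vehicle alone). A value consistently under one signals interference.

Then try the following on a small batch, as it is not yet validated. Raise the worms at 20°C with no dye present. After three M9 washes, move all groups onto matching donor-free plates with MitoSOX at 10 µM over the full agar volume. Keep them dark, and stop as soon as vehicle animals are clearly above autofluorescence. Give them an hour on seeded plates lacking both reagents, then measure terminal bulbs with unchanged confocal settings.

Include controls dipped in donor just before washing to detect carryover. Before claiming rescue, check that membrane potential has not dropped and confirm with a mitochondrial redox reporter.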